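Any procedure that recovers some sequences better than others can make a common one appear absent. The first nCounter human microRNA panel, for unknown reasons, can miss miR-124 in induced neurons where it is the dominant microRNA. The remaining counts look plausible, and only a different method, such as quantitative PCR, exposes the omission.

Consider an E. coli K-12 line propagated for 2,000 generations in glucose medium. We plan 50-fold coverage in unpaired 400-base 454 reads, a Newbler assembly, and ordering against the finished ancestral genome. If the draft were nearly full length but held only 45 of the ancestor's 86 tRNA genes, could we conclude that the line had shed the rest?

Once again, absence is being inferred from a single route of recovery, which may consistently exclude certain members. The draft corresponds to the panel's readout, and repeated loci to the unseen microRNA. Only the pattern is shared, since assembly fails for a known reason: it cannot resolve repeats longer than its reads. These loci occupy little of the genome, so a nearly complete draft could suggest dozens of deletions that never occurred.

No loss could be concluded. This pipeline recovers about 46 genes from intact K-12, and greater depth does not help. Contig-breaking tandem arrays usually disappear whole instead of collapsing, and most tRNAs within rRNA operons disappear too. Process the ancestor identically, align both drafts to the reference, and treat shared repeat breaks as unresolved. Test any suspected deletion there with flanking PCR or reads spanning the locus.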